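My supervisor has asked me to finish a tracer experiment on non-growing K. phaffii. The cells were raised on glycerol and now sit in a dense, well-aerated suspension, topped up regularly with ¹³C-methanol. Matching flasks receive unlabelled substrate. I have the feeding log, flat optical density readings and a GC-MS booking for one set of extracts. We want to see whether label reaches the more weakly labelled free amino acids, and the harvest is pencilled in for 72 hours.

Is there any reason to stop sooner? There would be with formate as the only energy source, because resting cells then probably starve, and old biomass carbon dilutes the label in free pools. But my flasks get methanol, which yields up to twice the NADH and can keep non-growing cells gaining label over three days. I will keep the 72-hour harvest and continue feeding until then. After quenching and extracting as usual, I will correct for natural isotopes and compare each M+0 fraction with that of the unlabelled flasks.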